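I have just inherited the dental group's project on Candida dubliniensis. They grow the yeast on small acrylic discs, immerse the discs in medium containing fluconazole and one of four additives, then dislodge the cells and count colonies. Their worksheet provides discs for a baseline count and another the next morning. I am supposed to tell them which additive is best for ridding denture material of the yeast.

Cells that survive an azole combination can start multiplying again days later, so overnight counts cannot tell me which kill will last. I need extra discs for 48 and 72 h. I will wash the recovered cells, plate them neat and diluted on drug-free agar, and rank additives by baseline log₁₀ CFU per disc minus the 72 h value. Anything below detection ties, and overnight killing gets reported separately. The evidence for regrowth is slim and concerns C. albicans in broth, so my daily counts must show whether it happens on acrylic.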